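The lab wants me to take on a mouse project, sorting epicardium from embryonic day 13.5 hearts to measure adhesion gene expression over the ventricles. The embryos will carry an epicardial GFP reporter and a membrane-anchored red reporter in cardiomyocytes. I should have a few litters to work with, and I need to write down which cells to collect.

I should not automatically bin cells with both colours. In larval zebrafish, some ventricular epicardium shows faint myocardial membrane signal and is lost that way. Whether mice share this is unknown, so I will first examine intact hearts of this age by confocal.

If the epicardium has no red and double-positive singlets are scarce, I will gate tightly. If ventricular epicardial cells show red, I will collect them too, then compare epicardial and sarcomeric markers with red-only cardiomyocytes, accepting that this exposes only heavy contamination.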